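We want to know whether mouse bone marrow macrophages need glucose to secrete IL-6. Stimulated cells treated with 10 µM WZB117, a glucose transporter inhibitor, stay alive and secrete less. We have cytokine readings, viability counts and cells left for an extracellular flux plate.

Start from what produces each signal. Without glucose, cells respire on fuels such as glutamine, so a drug-induced fall in oxygen consumption (OCR) cannot reflect blocked import. Adding glucose then raises acidification (ECAR) through glycolysis. Giving drug before glucose therefore separates two effects that the cytokine reading combines.

Record a baseline in glucose-free medium with glutamine. Give separate wells vehicle or 1 to 100 µM drug for 25 minutes. Add glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to confirm the rise is glycolytic. Dividing by baseline cancels cell number, and dividing by vehicle cancels drift:

Retained respiration = (pre-glucose OCR/baseline OCR)/(the same ratio for vehicle).

Glycolytic inhibition = 1 − (ECAR rise with drug/ECAR rise with vehicle).

A usable dose inhibits strongly while respiration and viability match vehicle. There may be none. In activated human CD4+ T cells, WZB117 lowers OCR from 1 µM but fully blocks glycolysis only near 100 µM. Reports vary, so measure this in your macrophages. If every dose fails, withdraw glucose and add it back instead.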